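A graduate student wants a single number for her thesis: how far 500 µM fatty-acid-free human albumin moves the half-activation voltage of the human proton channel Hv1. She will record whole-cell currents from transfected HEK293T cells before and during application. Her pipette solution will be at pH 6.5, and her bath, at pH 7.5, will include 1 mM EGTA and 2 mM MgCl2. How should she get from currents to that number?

The usual calculation subtracts the baseline midpoint from the midpoint in albumin, but her baseline would already be displaced. To see why that matters, follow how the number arises.

Current is conductance times driving force, so G = I/(V − Vrev), where Vrev is the reversal potential. Conductance follows a Boltzmann curve with midpoint V½ and slope factor k:

G = Gmax/[1 + exp((V½ − V)/k)]

Call the midpoint in plain bath M. For human Hv1 in HEK293T cells, 500 µM albumin moves it to roughly M − 40 mV. A bath with 1 mM of the metal chelator EGTA also puts it near M − 40 mV, and albumin then adds little. The subtraction therefore gives approximately:

With EGTA: (M − 40) − (M − 40) = 0 mV

Without EGTA: (M − 40) − M = −40 mV

Why the shifts fail to add is unsettled, but the arithmetic holds regardless. EDTA displaces the baseline equally far in these cells. She should record both curves in 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, without chelator, and report the difference between those midpoints.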